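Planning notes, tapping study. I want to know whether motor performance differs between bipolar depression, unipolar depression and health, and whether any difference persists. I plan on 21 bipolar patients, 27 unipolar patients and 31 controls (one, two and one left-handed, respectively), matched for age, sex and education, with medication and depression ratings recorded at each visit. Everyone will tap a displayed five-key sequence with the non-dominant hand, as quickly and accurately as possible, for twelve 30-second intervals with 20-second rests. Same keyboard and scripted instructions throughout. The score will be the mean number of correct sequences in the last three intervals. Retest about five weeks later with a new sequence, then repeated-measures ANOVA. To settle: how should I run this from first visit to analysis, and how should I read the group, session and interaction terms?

Let's start with what the score responds to: finger speed, accuracy and how much of the sequence has been learned. Could handedness move it? Everyone uses their non-dominant hand, and left-handers make up about 5%, 7% and 3% of the groups. Even a 20% handedness effect would shift a group contrast by under 1%, so we keep them.

If illness had no motor effect, we would expect similar scores, although sedatives, antipsychotics or lithium could still slow patients. Our medication records let us check whether a deficit concentrates in those taking them. We could also see a session change from an easier second sequence, which counterbalancing handles.

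So we run the plan as described, counterbalancing two comparable sequences within groups, testing at similar times of day and saving every interval. We fit the three-group by two-session ANOVA, followed by adjusted pairwise contrasts. Group tells us whether practised performance differs across both visits, in patients as treated. Session reflects shared change, including task familiarity. The interaction tells us whether the gaps change, which we compare with changes in depression ratings. We claim persistence from the second-visit contrasts and their confidence intervals, since a nonsignificant interaction alone cannot establish it.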